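Larger patches of slow-growing cells in a fly's developing wing might be read as evidence of rescue. Yet females have greater coverage than males anyway, for no known reason, and an unsexed sample may simply contain more females.

Likewise, a lung reference combining ancestry groups shows an unexpectedly mild decline in late life, probably because groups with larger lungs contribute more at those ages. Each result improves when the sample tilts toward members with higher values.

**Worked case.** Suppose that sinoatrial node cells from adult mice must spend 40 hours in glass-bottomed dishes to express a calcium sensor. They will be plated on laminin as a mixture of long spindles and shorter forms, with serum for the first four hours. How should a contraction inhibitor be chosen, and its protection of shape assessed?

This population is also mixed, and its sampled proportions can change. Durable spindles correspond to the females and the larger lungs: favour them at 40 hours, and any inhibitor seems protective. Restricting analysis to one sex fixes the fly comparison, but restricting it to spindles fails, because cells leave that class as they deteriorate.

Empirically, 10 mM butanedione monoxime can allow the shortening and rounding seen without an inhibitor, sparing only a few cells. Blebbistatin at about 6.5 µM keeps length with slightly fewer spindles. Start with 20 µM (S)-nitro-blebbistatin, which keeps both. As results are not uniform between laboratories, compare all three with unsupplemented medium in about three split isolations. Score random fields at 0 and 40 hours for midline length and the elongated fraction of all cells.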